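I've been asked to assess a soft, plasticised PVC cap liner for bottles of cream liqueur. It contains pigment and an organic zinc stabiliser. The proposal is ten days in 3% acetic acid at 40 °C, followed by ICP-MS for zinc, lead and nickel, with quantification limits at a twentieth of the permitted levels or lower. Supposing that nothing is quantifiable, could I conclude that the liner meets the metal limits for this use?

An empty result usually raises doubts about sensitivity, but a twentyfold margin answers those.

The weak link is the inference that surviving one supposedly harsh treatment guarantees surviving all the others. It holds only if the treatments keep their order of harshness from one material to the next. In extraction they needn't, because a liquid must both reach a substance and dissolve the form in which it is present.

I would be letting dilute acid vouch for an alcoholic, fatty drink against a polymer full of organic additives. If the drink is the better extractant, my figures will be too low, and I could clear a liner that ought to fail.

In rubbers and related elastomers, acid is known to be an unreliable worst case: 50% ethanol can release much more nickel, and sometimes upwards of a hundred times the lead. Extraction of additive-bound metal is only a proposed explanation, and PVC is a different material, so here I have a suspicion to check. Still, an acid pass would support only acidic, aqueous foods, and I'd have to list the liqueur use as untested.

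To settle it, I'll put separate replicate liners into 3% acetic acid and 50% ethanol, at 2 mL per cm² for ten days at 40 °C, with blanks for both. If PVC shares the problem, at least one metal should come out clearly higher in ethanol. Either way, I'll compare the larger value for each element with its limit, and confirm any failure that would disqualify the liner in the liqueur itself.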